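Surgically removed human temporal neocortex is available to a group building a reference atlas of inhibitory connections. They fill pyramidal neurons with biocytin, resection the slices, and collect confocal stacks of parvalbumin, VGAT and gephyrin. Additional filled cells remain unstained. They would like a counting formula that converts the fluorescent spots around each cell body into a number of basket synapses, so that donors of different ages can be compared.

A quick tally of boutons paired with gephyrin would probably be too low, and could turn an age difference in scaffold protein into an apparent difference in connectivity.

To see why, let a soma receive N parvalbumin synapses, of which a fraction f has detectable gephyrin. Let B further boutons touch it without synapsing on it. Ignoring chance overlap and missed boutons, counting all appositions gives A = N + B, while requiring gephyrin gives G = fN.

Neither equals N. In mouse neocortex, f is roughly two-thirds to four-fifths, and the missed boutons tend to be small. Comparing donors gives G₁/G₂ = (f₁/f₂)(N₁/N₂), which reflects synapse number only if f is equal. Since f varies with cell and method, no borrowed constant can repair it. We need evidence for N that does not depend on gephyrin, which leads to these steps.

1. Stain the remaining cells for the fill, parvalbumin, VGAT and GABA-A receptor α1, with gephyrin in a fifth channel.
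2. Without viewing gephyrin, count double-positive boutons touching the reconstructed soma to obtain A. Vary the size cutoff to see whether small terminals are being lost.
3. Keep those with α1 between bouton and soma, choosing the distance limit against shifted-channel controls. This count, R, estimates N.
4. Inspect every plane of those contacts and count the number, K, with gephyrin. Then K/R estimates f. Do not adjust thresholds to push it towards one.
5. Report A, R and K/R for every cell and donor.

The evidence behind this is small, comes from mice and is not consistent across laboratories, so human tissue must be checked directly. Confirm strong dendritic gephyrin at matching depths, and examine some negative contacts by array tomography or serial electron microscopy before entering R in the atlas as an absolute count.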